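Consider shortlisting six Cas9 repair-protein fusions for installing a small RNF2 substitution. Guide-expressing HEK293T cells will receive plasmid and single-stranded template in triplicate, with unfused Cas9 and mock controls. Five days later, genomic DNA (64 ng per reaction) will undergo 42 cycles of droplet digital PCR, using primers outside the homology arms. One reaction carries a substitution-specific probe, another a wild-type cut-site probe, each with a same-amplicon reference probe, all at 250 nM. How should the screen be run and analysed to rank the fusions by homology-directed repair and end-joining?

If this ranking proved wrong despite clean controls, I would first suspect alleles that the probes cannot report. A deletion removing a primer site disappears from both target and reference counts, inflating the apparent homology-directed repair (HDR) fraction, and an imperfect HDR allele may still bind the substitution probe. Mock cells reveal neither. However, most Cas9 outcomes are small indels at the cut, which a cut-site probe detects well. Losing 10% of alleles would only turn a true 10% HDR into about 11%, whereas a false twofold advantage would require losing about half. That could shuffle close neighbours, but is unlikely to create a clear winner.

Leftover donor could also mimic HDR, but it lacks your primer sites and cannot amplify exponentially, so it should contribute little after five days.

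The screen is therefore suitable for shortlisting. Transfect equimolar plasmid with constant donor and total DNA, and set gates using mock, no-template and known edited samples. Your 64 ng is roughly 19,000 genome copies, or about one per droplet in a standard 20 μL reaction. Many droplets will contain mixed alleles, so use Poisson-corrected concentrations for each channel. Calculate HDR as substitution divided by reference in the first reaction, and the unedited fraction as wild type divided by reference in the second. End-joining is then one minus the unedited fraction minus HDR, provided the substitution abolishes wild-type probe binding. If a synthetic HDR standard still binds that probe, omit the HDR subtraction.

Rank the fusions by HDR frequency relative to unfused Cas9, and report end-joining and the HDR to end-joining ratio alongside it, so that a poor cutter cannot win on ratio alone. Take the best two or three forward, treating near ties as ties and confirming the finalists' edits by amplicon sequencing.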